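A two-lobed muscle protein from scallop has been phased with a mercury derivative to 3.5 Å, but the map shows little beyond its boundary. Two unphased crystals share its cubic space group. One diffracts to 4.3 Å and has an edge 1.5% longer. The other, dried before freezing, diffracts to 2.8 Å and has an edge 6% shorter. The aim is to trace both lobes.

The dried cell has lost 17% of its volume, since 0.94³ ≈ 0.83, and such compression can bend molecules. Different cells sample one molecular transform at different points, which constrains phases provided that ρ₂(Rx + t) = ρ₁(x) throughout the mask. If the lobes move separately, no single rotation R and translation t satisfies this. So average first with the closer 4.3 Å crystal. The equality can still hold for each lobe, so then use each lobe's improved density separately for molecular replacement at 2.8 Å. Shrinkage only suggests bending; compare the placed lobes to check.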